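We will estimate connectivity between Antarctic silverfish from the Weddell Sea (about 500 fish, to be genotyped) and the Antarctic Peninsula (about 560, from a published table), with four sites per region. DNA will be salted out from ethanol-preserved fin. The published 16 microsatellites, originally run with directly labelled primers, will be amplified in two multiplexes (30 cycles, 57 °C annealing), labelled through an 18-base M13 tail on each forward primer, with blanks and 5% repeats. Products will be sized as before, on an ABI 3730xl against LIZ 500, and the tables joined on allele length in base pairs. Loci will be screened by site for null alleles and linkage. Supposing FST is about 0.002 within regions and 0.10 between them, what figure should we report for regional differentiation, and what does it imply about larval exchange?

The step that matters most is joining the tables on allele length. Your M13 tail becomes part of each PCR product, so an allele published as 200 bp will run at about 218 bp in your fish. Using the same instrument and size standard does not remove that difference. Because every Weddell fish is tailed and every Peninsula fish is untailed, the offset coincides exactly with region. Blanks, repeats and within-site screens for null alleles and linkage will all look normal.

Is that enough to produce 0.10? Eighteen bases is nine dinucleotide repeats, and for tetranucleotides it puts alleles between the published bins. Identical populations would appear to share few alleles, and FST would approach the within-population homozygosity, roughly 0.1 if heterozygosity is near 0.9. The tail could therefore explain the whole result. Dye and run differences may add locus-specific shifts of a base or a few, which are smaller but still enough to misassign alleles.

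Do not report 0.10 as regional differentiation or infer restricted larval exchange from it. Subtract 18 bases from your calls and overlay the allele distributions at each locus. Then fix the remaining offsets by running some original Peninsula DNAs with your tailed primers, or, as a weaker substitute, some of your fish with the original labelled primers. Rebin and recalculate. I would expect FST to fall sharply, possibly to near the within-region 0.002, but the true figure needs that calibration. Even a value that low would be compatible with larval exchange without measuring its rate, because large populations diverge very slowly.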